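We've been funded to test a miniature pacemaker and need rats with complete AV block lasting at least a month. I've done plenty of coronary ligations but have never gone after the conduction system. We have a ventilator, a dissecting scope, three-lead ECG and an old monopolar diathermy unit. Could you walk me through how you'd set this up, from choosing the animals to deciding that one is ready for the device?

I'd use surface coagulation of the AV node region with a thin blunt tip through a right thoracotomy. Lasting block doesn't require penetration, and an energized needle tends to stick and cause fatal bleeding on withdrawal. Results vary between labs, so develop it on cadavers, then check bleeding and lasting block in an approved pilot of about ten rats.

1. Choose young adult Sprague Dawleys in a narrow range, around 250 to 300 g, or larger if the device requires it. Initially budget two per usable rat.
2. Have the diathermy output tested. Get a return pad and identical polished, blunt tips about 0.8 mm across. A 2 mm tip usually touches the aorta, causing fatal hemorrhage.
3. Practice on five or six fresh cadavers. Work upward from low coagulation power toward 20 W for 5 seconds, opening each heart to check the lesion. Adjust for your generator and rat size.
4. Use isoflurane, buprenorphine, meloxicam, a local block and warming. Ventilate at 6 to 8 mL/kg and 70 to 90 breaths per minute, with 2 to 3 cmH2O PEEP. Avoid oxygen leaks and wet alcohol near cautery.
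5. Enter around the right third intercostal space and retract the right atrial appendage with a cotton swab. Your landmark is the fat pad between the aortic root and atrial wall.
6. Rest the tip gently on the myocardium between the pad and aorta, without touching the aorta. Burn at your rehearsed setting, then look for dissociated P waves and a regular escape rhythm, typically 100 to 160 per minute.
7. Watch for 15 to 20 minutes, since transient block is common. Cap attempts at two, and have temporary pacing ready.
8. Reinflate, evacuate the chest and close. Watch closely for two hours. Provide 72 hours of analgesia and daily checks, with endpoints for labored breathing, collapse and 15 to 20% weight loss.
9. Record ECGs on days 1, 3 and 7, then weekly.

I'd call a rat ready with complete block on days 7 and 14, including awake, a healed wound and recovered weight. Follow the pilot for a full month to establish durability.

If your device needs a thoracotomy, consider implanting during ablation. This avoids adhesions and provides backup pacing, although some devices will go into rats that regain conduction.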